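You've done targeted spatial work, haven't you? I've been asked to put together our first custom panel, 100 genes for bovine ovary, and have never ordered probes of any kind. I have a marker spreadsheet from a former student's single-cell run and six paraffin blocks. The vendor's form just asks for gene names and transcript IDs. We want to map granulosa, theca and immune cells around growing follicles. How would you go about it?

I'd build the panel around established markers and use the spreadsheet to fill gaps. The vendor normally designs the probes from your IDs.

1. Check the blocks first. Use H&E to find follicles and measure RNA quality, aiming for DV200 above 50%, with about 30% as a minimum.

2. Allocate about 25 genes to granulosa (FOXL2, AMH, FSHR, CYP19A1, INHBA), 15 to theca (CYP17A1, INSL3, STAR, LHCGR) and 25 to immune cells (PTPRC, CD68, CD163, CD3E, CD79A, KIT). Use combinations, since granulosa cells also gain LHCGR in dominant follicles.

3. Give 20 to neighbours, including stroma (DCN, PDGFRA), vessels (PECAM1, RGS5) and oocytes (GDF9, ZP3), and 15 to proliferation, atresia and your own questions.

4. Check expression in the student's data. Favour genes detected in much of their cluster and little elsewhere, avoiding extremely abundant transcripts that crowd imaging.

5. Export IDs from Ensembl BioMart or RefSeq, using the bovine annotation the vendor supports. Choose the canonical coding transcript and request probes against exons shared across isoforms. Livestock genes occasionally carry another gene's name, so ordering by name can target the wrong transcript. If a spreadsheet marker looks odd for its cell type, BLAST its protein from the student's reference against human before choosing the ID.

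6. Send 15 to 20 ranked spares, because short or closely related genes can fail design. Confirm negative controls are included and review the design report before approving.

Pilot your best block before committing the rest. If RNA quality is borderline, try RNAscope with a bovine positive control before ordering.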